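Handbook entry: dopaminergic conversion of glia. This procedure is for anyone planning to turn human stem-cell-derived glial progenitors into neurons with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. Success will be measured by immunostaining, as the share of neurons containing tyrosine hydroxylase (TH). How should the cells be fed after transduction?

The customary NDiff227 with small-molecule cocktail makes neurons, but only a few percent express TH.

1. Maintain 2 µg/mL doxycycline from day 1 to drive the factors.
2. From day 3, use Neurobasal with vitamin-A-free B27 (1:50), non-essential amino acids (1:100), L-glutamine (1:100) and penicillin-streptomycin (1:500), because the base matters.
3. Include 2 µM LM22A4, 2 ng/mL GDNF, 10 ng/mL NT3 and 0.5 mM dibutyryl-cAMP, completing the recipe.
4. Omit CHIR99021, SMAD inhibitors and valproate. Both changes together raise the TH fraction about tenfold or more.
5. Count TH as well as TAU, since neuron totals barely change.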